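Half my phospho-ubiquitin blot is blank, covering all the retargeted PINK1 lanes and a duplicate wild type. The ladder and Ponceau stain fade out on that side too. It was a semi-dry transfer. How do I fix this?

That side failed to transfer, since the ladder and Ponceau faded too, so those lanes say nothing about your constructs. Uneven contact is likeliest, followed by a dry stack or a dirty or warped electrode.

Rerun the samples, interleaving wild type and retargeted lanes. Wet the whole membrane (methanol first for PVDF), equilibrate the gel in transfer buffer for 10 minutes, and use fully soaked papers of the recommended thickness. Clean the plates, centre the stack, roll each layer and seat the lid evenly. Check Ponceau before blocking.

If you kept the gel, stain it with Coomassie, as protein remaining on that side confirms the diagnosis. Should the same area fail again, suspect the apparatus and switch to wet transfer at 100 V for an hour, kept cold.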